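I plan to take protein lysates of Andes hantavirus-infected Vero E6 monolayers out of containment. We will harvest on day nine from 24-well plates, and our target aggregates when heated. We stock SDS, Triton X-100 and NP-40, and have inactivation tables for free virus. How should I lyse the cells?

Your tables describe something simpler than your samples, and organisms deprived of their surroundings often die more readily. Oxygen-poor cultures of gut lining, for example, can be killed by bile that they tolerate with bacteria present, though nobody knows why. Virus without cells may similarly flatter a detergent, leading you to release infectious lysate.

Don't choose by those tables or by harshness. Infected monolayers remain infectious after 30 minutes in unheated 1% SDS, and Triton is unreliable. Start with 0.5% NP-40 for 30 minutes, which leaves no detectable virus. Validate at your highest cell load and lowest volume: remove detergent, culture on fresh cells for at least 7–9 days with positive controls, and run immunostained plaque assays. Request biosafety approval only if all treated replicates are negative.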